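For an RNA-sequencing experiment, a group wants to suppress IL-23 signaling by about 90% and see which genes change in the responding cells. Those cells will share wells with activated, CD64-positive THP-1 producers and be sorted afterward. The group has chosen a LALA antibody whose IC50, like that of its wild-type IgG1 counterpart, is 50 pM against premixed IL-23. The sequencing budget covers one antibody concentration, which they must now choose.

**What would most people try first?**

They would use nine times the soluble IC50, or 450 pM, assuming a Hill slope of one.

**Why could that miss responsive genes?**

It may block only half the signal. Ongoing secretion beside responders appears to raise a silenced antibody's IC50 roughly tenfold. Wild type, anchored on CD64, would merely hold near 50 pM.

**Which concentration is better?**

Allowing a 5-20-fold rise puts 90% inhibition at about 2-9 nM. Choose 10 nM provisionally and titrate before sequencing, since little evidence supports the exact multiplier.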